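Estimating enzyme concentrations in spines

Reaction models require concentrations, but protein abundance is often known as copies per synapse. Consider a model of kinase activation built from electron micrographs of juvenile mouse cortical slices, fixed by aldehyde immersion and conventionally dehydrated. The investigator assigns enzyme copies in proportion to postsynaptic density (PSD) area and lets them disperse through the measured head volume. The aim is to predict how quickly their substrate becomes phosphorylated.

Convert the anatomy before calculating any rates. This processing can reduce head volume by nearly half relative to high-pressure freezing without altering the PSD. For ρ copies per unit PSD area, a starting estimate of molar concentration is

C = ρA / (N × 1.81V),

where A is the measured PSD area, V is the measured head volume in liters and N is Avogadro's number. If the model includes diffusion across the head, multiply head diameter by 1.22.

Omitting the correction makes the enzyme about 80% too concentrated. Magnifying the entire spine repairs the volume but supplies about half again as many copies as it should.

The coefficient is tentative, since laboratories do not all see the same effect, and it should not be assumed for perfused adult brain. To establish it locally, process tissue from the same animals both chemically and by high-pressure freezing with freeze-substitution. Fit the multiplier that best aligns fixed head profile areas with frozen ones, and raise it to the power 1.5. Assess PSD lengths independently. Report phosphorylation rates for both raw and adjusted volumes.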